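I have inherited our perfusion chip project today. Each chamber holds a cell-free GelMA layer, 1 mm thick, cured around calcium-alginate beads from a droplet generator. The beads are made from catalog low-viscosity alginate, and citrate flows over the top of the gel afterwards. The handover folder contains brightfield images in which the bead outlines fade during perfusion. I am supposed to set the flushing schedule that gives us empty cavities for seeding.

An image of a dissolving bead does not tell me whether its polymer has left. Citrate captures calcium, but the freed chains must still diffuse through GelMA, however fast I pump above it. Our stock could be around 170 kDa, long enough to linger for days.

I therefore need shorter chains before I need a schedule. I will stir the alginate at 20 mg/mL in water, covered, for three days at 80 °C, targeting roughly 16 kDa. After dialysis against water at a 3.5 kDa cutoff and freeze-drying, I can make new beads.

My starting flush will be 55 mM sodium citrate in phosphate-buffered saline for 48 hours at 37 °C, followed by rinsing, all before seeding. That timing rests on qualitative imaging of small discs, and other labs have had mixed outcomes. With only one face exposed, I may need longer.

I will load pilot chips with fluorescein-labeled beads, using unheated alginate as the control, and image the center and chamber floor before and after flushing. Persistent signal means more leaching and a chain-length measurement.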